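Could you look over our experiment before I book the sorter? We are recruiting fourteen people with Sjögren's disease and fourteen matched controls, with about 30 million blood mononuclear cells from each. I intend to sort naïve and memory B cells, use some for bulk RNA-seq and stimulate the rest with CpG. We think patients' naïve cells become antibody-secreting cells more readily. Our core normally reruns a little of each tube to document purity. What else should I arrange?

Arrange receptor sequencing for every donor's fractions. Memory cells respond strongly to CpG, so a few extra in patients' naïve tubes could produce your predicted result. The core's rerun cannot expose cells that already satisfy the same gates.

Your sorts may well be clean. Naïve gates applied computationally to CITE-seq data can contain around a third memory cells, whereas fluorescence-sorted fractions appear largely unmutated. The difference is unexplained and experience varies among labs, so test your own samples.

1. Pilot both groups using CD19, IgD, IgM, CD27 and CD38. Keep the mixed IgD− CD27− population separate and record all gate definitions.
2. Before stimulation, take an aliquot for receptor sequencing, or reconstruct receptors from your RNA-seq. Naïve cells should be IgM/IgD and essentially unmutated. Isotype alone overlooks unswitched memory.
3. Count mutations per sequence. One or two do not establish memory identity, so use that donor's memory fraction for comparison. Remember that bulk reads exaggerate plasmablast numbers, because those cells make so much immunoglobulin RNA.
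4. If the fractions are clean, keep your gates. Otherwise, consider plotting CD20 against CD24, then CD21 against CD24, and drawing polygons around the dense target population. Retain CD20-low/mid, CD24-low/mid, CD21-mid events for naïve cells. Switched memory should be CD24+, CD20-low/mid and CD21-high, and unswitched memory should be CD24+.
5. Check yield in both groups before adopting those gates. Expect modest purity gains and considerable losses, including CD21-low cells relevant to Sjögren's. The gates have been evaluated only computationally, and not in autoimmunity.
6. Compare contamination between patients and controls whichever gates you use, since tightening them does not remove its link to disease. If it differs, add each donor's estimate to a sensitivity analysis, or confirm the finding in single cells, before calling the effect intrinsic.

Protect the budget for steps 2, 3 and 6 first.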